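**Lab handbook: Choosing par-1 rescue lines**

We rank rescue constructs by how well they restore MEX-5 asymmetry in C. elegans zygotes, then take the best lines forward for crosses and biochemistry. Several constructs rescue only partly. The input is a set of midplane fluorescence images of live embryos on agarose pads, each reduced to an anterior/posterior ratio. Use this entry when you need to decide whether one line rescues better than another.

The ranking is only trustworthy if embryos polarize in the uterus before you mount them. A coverslip compresses them, and partly rescued zygotes may respond unpredictably if polarity is still being established. Robust lines generally cope, so identical handling can still distort the ranking.

1. **Set up the microscope and a 2% agarose pad before cutting worms.** Any later delay obscures the stage at mounting.
2. **Dissect in M9, mount immediately and log coverslip contact.** Compression starts then.
3. **Stage at once by transmitted light, and log the delay.** Keep zygotes whose maternal pronucleus is already traveling toward the paternal one, and older ones not past nuclear envelope breakdown. This step matters most. Merely seeing two pronuclei admits embryos that are still polarizing.
4. **Abandon younger or ambiguous embryos and dissect again.** Waiting would let them polarize under pressure.
5. **Select this way for every line before turning on fluorescence.** The gradient then cannot influence your choice.
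6. **Image the midplane at envelope breakdown, and at pronuclear meeting when possible.** Keep the stages separate, since weak gradients can fade in mitosis.
7. **Average a wide stripe along the long axis and scale it to embryo length.** This makes fixed windows comparable. Compute (A − B)/(P − B) from the anterior mean A, posterior mean P and untagged-embryo background B.
8. **Include par-1 RNAi.** Its ratio should be near one, showing what no rescue looks like.
9. **Plot ratios against mounting stage before ranking.** If the youngest accepted embryos are offset or noisier, adopt a later cutoff for all lines and confirm it with fresh embryos.

This practice rests on experience with one phosphorylation-site mutant, and the effect's size, direction and cause are not established. To test a line, compare the mean and spread of early and late mounts imaged at the same landmark.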